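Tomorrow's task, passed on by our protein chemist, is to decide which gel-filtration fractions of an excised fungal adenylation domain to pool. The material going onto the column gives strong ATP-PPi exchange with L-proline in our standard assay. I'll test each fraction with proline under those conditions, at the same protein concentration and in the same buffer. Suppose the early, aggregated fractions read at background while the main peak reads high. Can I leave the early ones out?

I need to think about when a blank exchange result deserves distrust. It does when an excised domain has shown no signal with anything, because a functional domain can be silent in that assay, as a fungal glycine-activating one is. The reaction might not run backwards, or exchange might be too slow to see with the usual time and amount of enzyme. In that situation I would rescreen by hydroxylamine trapping before blaming the protein.

Here the column load already exchanges strongly with proline. That tells me this domain runs the reverse reaction with this substrate, and runs it fast enough for our conditions. Neither explanation for a misleading blank applies. I'm comparing portions of one preparation at matched concentration, so a flat fraction beside an active peak really does contain little working enzyme.

The ordinary reading is the right one. I'll run the standard exchange assay, subtract the usual background and compare activity per milligram. Then I'll pool the active main peak and discard the inactive early fractions.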